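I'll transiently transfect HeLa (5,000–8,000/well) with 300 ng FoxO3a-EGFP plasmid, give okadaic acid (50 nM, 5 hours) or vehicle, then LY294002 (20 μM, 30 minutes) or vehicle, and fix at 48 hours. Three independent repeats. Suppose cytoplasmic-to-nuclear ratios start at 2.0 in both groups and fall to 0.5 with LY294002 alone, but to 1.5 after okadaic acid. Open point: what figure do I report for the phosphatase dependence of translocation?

LY294002 alone lowers the cytoplasmic-to-nuclear ratio by 2.0 − 0.5 = 1.5. After okadaic acid, it lowers the ratio by 2.0 − 1.5 = 0.5. One third of the response remains and two thirds is lost, and the identical starting values mean that no baseline correction is needed.

One concern is that transient expression could supply more FoxO3a-EGFP than Akt, 14-3-3 proteins or the phosphatases can handle. To distort the result seriously, a large share of the reporter would have to escape regulation, which would show as poor cytoplasmic retention at rest or a weak response to LY294002. Here it starts out cytoplasmic and undergoes a fourfold change in ratio within 30 minutes. Regulation is evidently working, and although a few very bright cells may behave differently, overload is unlikely to explain the block.

A second consideration is how literally the percentage can be read. The ratio is not linear in the amount of protein moved, and on a logarithmic scale the same data give about 79% inhibition. The conclusion of a substantial but partial block is unchanged, provided the scale is named. Likewise, the remaining response need not be phosphatase-independent, since 50 nM okadaic acid preferentially inhibits PP2A and its close relatives and need not inhibit them completely.

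The figure to report is about 67%, calculated as (1.5 − 0.5)/1.5 × 100. Suitable wording is that okadaic acid reduced the LY294002-induced fall in cytoplasmic-to-nuclear ratio by 67% at 30 minutes, indicating that translocation depends substantially on okadaic acid-sensitive phosphatase activity. The percentage should be calculated within each repeat and presented alongside the four underlying ratios.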